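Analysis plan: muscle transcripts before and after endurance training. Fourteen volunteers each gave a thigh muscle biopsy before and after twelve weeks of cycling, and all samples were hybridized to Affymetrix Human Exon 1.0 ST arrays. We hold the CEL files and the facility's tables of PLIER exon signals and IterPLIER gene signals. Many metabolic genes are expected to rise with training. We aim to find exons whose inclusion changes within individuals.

We will replace the facility's tables with RMA summaries at both levels. IterPLIER gene changes tend to exceed PLIER exon changes, so subtraction would make exons look skipped in genes that training induces and included in genes that it represses. Pairing cannot remove this error, because it lies within each volunteer's difference.

We will run `apt-probeset-summarize -a rma` on core probesets (`-s`) and again on core meta-probesets (`-m`), using the log2 output unchanged. The exon run will include `-a dabg` with antigenomic background probes. An exon is present at a visit if p < 0.05 in at least half the biopsies. We will retain uniquely hybridizing exons present at either visit, in genes with at least half their exons present at both.

Exon minus gene signal will be compared by paired t-test. Its mean change is the splicing index, whose correlation with gene log2 fold change should be near zero. We will investigate any skipping-to-inclusion ratio near 90:10 that reverses with gene direction. Candidates will require RT-PCR confirmation.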